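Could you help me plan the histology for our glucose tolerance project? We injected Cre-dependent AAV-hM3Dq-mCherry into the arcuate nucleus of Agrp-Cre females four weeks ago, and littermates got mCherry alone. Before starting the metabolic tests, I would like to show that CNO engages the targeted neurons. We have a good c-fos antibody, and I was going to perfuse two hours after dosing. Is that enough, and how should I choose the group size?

Yes, c-fos suits your experiment. The case that calls for a different plan is a Gs-coupled DREADD in AgRP neurons. There, CREB phosphorylation and prolonged feeding can occur with no detectable c-fos response, so validation and sample size should rest on phospho-CREB. Your virus encodes the Gq-coupled hM3Dq, which excites these neurons and induces c-fos. I would proceed as follows.

1. Set up three groups. Give CNO to one set of receptor-expressing mice, saline to another, and CNO to the mCherry littermates. The last group reveals any drug effect that does not need the receptor.
2. Accustom the animals to handling, leave their food in place overnight, and dose soon after lights-on. Hunger activates AgRP neurons and would narrow your contrast.
3. Inject CNO intraperitoneally at 1 mg/kg, or the same volume of saline, and keep your two-hour interval.
4. Stain matched arcuate sections for c-fos and mCherry together. Use an antibody for the tag, since native fluorescence can miss weakly expressing cells.
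5. Have someone unaware of treatment calculate 100 × (double-positive cells)/(mCherry-positive cells) for each mouse.
6. Take the expected difference, Δ, and the standard deviation between mice, σ, from a pilot or comparable hM3Dq work. About 16(σ/Δ)² + 1 mice per group gives 80% power at two-sided α = 0.05. For example, a difference twice the standard deviation calls for about five. Allow a few extra for missed injections.
7. Report the difference from each control with its confidence interval. A functioning receptor should raise labelling by tens of percentage points.

If the increase is missing, examine viral placement, the drug solution and the staining, as you normally would. You do not need to buy a phospho-CREB antibody, because that signal may stay at baseline even when Gq activation is working well.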